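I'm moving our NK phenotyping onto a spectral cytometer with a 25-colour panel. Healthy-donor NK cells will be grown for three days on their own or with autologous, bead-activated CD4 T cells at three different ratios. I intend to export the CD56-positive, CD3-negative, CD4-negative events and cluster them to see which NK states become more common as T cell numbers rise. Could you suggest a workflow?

NK cells from this kind of co-culture stain for T cell markers: some 5–40% are positive for CD3, and many show a little CD4. Spectral unmixing will faithfully report that staining. Your export would therefore remove true NK cells before clustering began, while leaving the NK-only sample almost intact. There is no telling in advance which clusters would be affected, or by how much.

Reserve room in the panel for CFSE, which gives a clear split between the cell types. Test the purity of the isolated NK cells, because any T cells among them will also turn green. Treat them with 5 µM CFSE at room temperature for 10 minutes, wash, and only then distribute them across your ratios and controls. Culture some extra labelled cells as an unmixing reference.

At harvest, break up clumps and gate live, single, CFSE-positive events. Put aside any whose CD4 matches that of the T cells, as these may be conjugates or contaminants. Export everything else in that gate, CD3-positive and CD4-dim cells included, and cluster on your NK markers.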